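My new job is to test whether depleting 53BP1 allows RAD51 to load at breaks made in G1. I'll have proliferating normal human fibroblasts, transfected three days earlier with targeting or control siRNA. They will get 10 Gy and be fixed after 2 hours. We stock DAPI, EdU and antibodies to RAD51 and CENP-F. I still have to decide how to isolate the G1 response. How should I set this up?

Those reagents would let me recognise G1 on the fixed slide, whereas the hypothesis is about G1 at the instant of breakage. When there is traffic between compartments, what I find in one may have been imported from another. A treatment could then alter my count just by altering the traffic.

The route here is mitosis. One cell damaged in G2 can supply two damaged daughters, both 2N, CENP-F-negative and untouched by a short EdU label. That probably occurs in fibroblasts even on this schedule. If the knockdown also loosens the G2 checkpoint, which I can't rule out, I might announce that 53BP1 keeps RAD51 off G1 breaks when I had merely let more cells divide.

So each siRNA needs companion cultures in which that route is closed. I'll make four sets apiece: sham and irradiated, with vehicle or 50 ng/mL nocodazole, present from 1 hour before irradiation right up to fixation. EdU will stay in throughout so that I can discard early S cells, and I'll also drop mitotic and 4N cells. Irradiated S/G2 nuclei must still show foci in the drug. I'll score about 200 G1 nuclei per set in three experiments, subtract the matching shams, and claim an effect in G1 only if the knockdown still exceeds the control under nocodazole.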